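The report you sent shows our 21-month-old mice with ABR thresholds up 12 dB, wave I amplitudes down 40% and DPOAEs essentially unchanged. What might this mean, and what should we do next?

The likeliest explanation is age-related loss of inner hair cell synapses or auditory nerve fibers. Synapse loss alone usually barely moves thresholds, though, so 12 dB suggests substantial neural loss, some inner hair cell dysfunction or outer hair cell loss too. Old mice can keep their DPOAEs despite losing many outer hair cells, especially toward the apex. Strial or middle ear problems are less likely because they usually reduce DPOAEs.

Start with the recordings you have. Plot wave I against level above each animal's own threshold, since a threshold shift alone lowers amplitude at a fixed sound level. A persistently shallower slope supports neural loss. Compare DPOAE thresholds at matching frequencies too, because loud primaries can hide outer hair cell damage. Then retest a few mice alongside young controls, keeping electrode placement and temperature consistent. If the young mice also look worse than usual, check the electrodes and calibration.

If the result holds, collect cochleae from six to eight mice per age. Stain whole mounts for CtBP2, GluA2 and myosin VIIa, and count paired puncta per inner hair cell, blinded, at about 8, 16 and 32 kHz. Young mice typically have 15 to 20 in the middle of the cochlea. Keep fixation short, since GluA2 staining suffers from overfixation. Add phalloidin and count outer hair cells at the same places, against young mice of the same strain, before calling the loss purely neural.

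Save the other ear for sections, so that if synapses look normal you can examine spiral ganglion neurons, myelin and the stria.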